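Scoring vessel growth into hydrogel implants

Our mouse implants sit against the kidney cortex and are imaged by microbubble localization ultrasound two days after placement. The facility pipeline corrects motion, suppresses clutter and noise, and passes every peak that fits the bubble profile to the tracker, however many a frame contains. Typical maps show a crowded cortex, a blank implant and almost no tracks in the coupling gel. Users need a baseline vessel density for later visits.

A blank region beside a bright bed can be artificial when software keeps only a fixed number of the strongest peaks per frame. Our pipeline passes on every qualifying peak, so that cause is excluded and there is no cap to lift. Score the maps as delivered.

1. Outline the implant on the anatomical image, because drawing around visible vessels would bias the area.
2. Confirm that the cortex is well filled and the coupling gel nearly clear. This shows that contrast arrived and false tracks are scarce.
3. Use tracks that persist for 10 or more consecutive frames, since shorter ones are more likely to be noise.
4. Divide the implant area covered by tracks by its total area, so that implants of different sizes can be compared.
5. Record an empty implant as having no vessels reconstructed with these settings. Little ingrowth is expected at two days, although very slow or weak flow can go undetected.
6. Save the plane, dose, recording length and processing settings, because later visits must match them for changes to be meaningful.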